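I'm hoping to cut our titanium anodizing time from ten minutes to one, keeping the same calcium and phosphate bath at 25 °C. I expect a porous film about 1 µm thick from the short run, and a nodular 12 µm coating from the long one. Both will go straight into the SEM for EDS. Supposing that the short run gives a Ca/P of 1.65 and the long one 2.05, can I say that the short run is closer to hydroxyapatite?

Changing the time also changes the thickness and texture of what you are probing. When specimens differ in build, an instrument may sample each differently, and their errors need not cancel in a comparison. Even their order can be wrong.

At 12 kV the beam reaches roughly 1–1.5 µm into dense apatite, and further into porous material, so your thin film's spectrum will include what lies underneath. The thick coating's nodules may weaken the phosphorus signal, though that is only a proposed explanation. Your two numbers could correspond to about 1.2 and 1.7 in section, and you would be abandoning the better process.

Top-down readings on these coatings can exceed sectioned ones by up to about 0.5, with a gap too variable to subtract. Before making your claim, take thin-film diffraction patterns, then prepare polished cross-sections in conductive resin. Run three or more separate line scans per treatment at 12 kV. For the long run, take three points per micrometer and average the outermost 2 µm. For the short run, take ten per micrometer and average 0.5 µm, expecting some mixing. Support for sectioning is modest, so call the short run closer only if diffraction agrees.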